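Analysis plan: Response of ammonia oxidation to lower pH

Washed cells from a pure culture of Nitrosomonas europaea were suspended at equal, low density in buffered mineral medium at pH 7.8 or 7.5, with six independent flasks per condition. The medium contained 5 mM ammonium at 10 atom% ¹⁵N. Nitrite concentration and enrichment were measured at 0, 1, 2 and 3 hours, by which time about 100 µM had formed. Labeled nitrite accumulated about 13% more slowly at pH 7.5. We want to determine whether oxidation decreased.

Calculating rates from starting enrichment becomes misleading when regenerated, unlabeled ammonium appreciably dilutes the substrate pool, as can happen in natural communities with little ammonium. These flasks contain a dilute, washed pure culture in 5 mM ammonium. Even a release of 10 µM would lower the ¹⁵N fraction by only about 0.2% of its value, whereas mimicking a 13% decrease would require more than 1 mM. The starting fraction is therefore appropriate, and the standard calculation will be used without additional incubations.

1. For each sample, we will calculate excess ¹⁵N in nitrite as nitrite concentration × (measured ¹⁵N fraction − 0.00366). Nitrite is the relevant product because the culture contains no nitrite oxidizers.
2. We will regress that quantity against time separately for each flask, inspecting the residuals for a lag or a loss of activity.
3. We will divide each slope by ammonium's initial excess fraction, 0.100 − 0.00366 = 0.09634, to obtain ammonia oxidation in µM per hour. Only about 2% of the ammonium was consumed, so substrate depletion requires no adjustment.
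4. As a routine analytical check, we will compare each rate with the slope of total nitrite concentration. The two should agree within measurement error.
5. We will compare the six rates at each pH using Welch's t-test, treating the flask as the unit of replication. Cell densities were equal, so volumetric rates can be compared directly.
6. We will report both means and the percentage decrease, 100 × (1 − mean rate at pH 7.5/mean rate at pH 7.8), with a 95% confidence interval.

If that interval lies above zero, we will conclude that the lower pH slowed ammonia oxidation in this culture under these conditions.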